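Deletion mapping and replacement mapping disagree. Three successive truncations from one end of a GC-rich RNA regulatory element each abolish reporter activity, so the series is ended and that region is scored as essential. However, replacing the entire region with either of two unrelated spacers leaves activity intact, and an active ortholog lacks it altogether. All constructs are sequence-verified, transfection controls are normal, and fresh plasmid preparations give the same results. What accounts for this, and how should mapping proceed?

Most likely the region is dispensable, but cutting partway through it leaves a remnant that mispairs with the functional core of this GC-rich RNA. Neighboring cuts can share that defect, so three failures did not establish an essential sequence. Both replacements and the ortholog would escape it because they have no remnant. Alternatively, truncation could create a bad junction or bring the core too close to the cap, start codon or another feature, although the ortholog makes spacing less likely.

1. Predict or probe the structure, then delete the whole region, matching the ortholog's boundary. Add several cuts 5 to 10 nucleotides apart just beyond the structure's inner edge. Recovery shows that the region is dispensable here, and SHAPE or DMS probing can check whether the partial deletions misfold.
2. Compare reporter RNA abundance and size to exclude effects on transcription, stability or splicing.
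3. If deeper cuts stay inactive, test a series of lengths of both spacers. A shared length threshold supports spacing, whereas erratic results favor misfolding.
4. Set the boundary from the shortest reproducibly active construct, even if longer ones fail. Map within it using length-matched substitutions of 10 to 15 nucleotides, confirming hits with a second replacement and suspected stems with compensatory mutations.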